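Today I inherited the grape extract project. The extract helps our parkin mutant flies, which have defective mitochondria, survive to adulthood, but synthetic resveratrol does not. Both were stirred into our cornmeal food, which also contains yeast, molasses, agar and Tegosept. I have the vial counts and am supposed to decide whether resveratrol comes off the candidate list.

I can't reject it yet. Tegosept is nipagin, which can stress mitochondria and might hide a purified compound's benefit even while the extract works. Evidence for that is limited to another mutant, so I'll check directly. I'll cook food with and without Tegosept and give mutants and healthy flies no supplement, resveratrol or extract at unchanged doses, watching for mold. Using replicate vials, I'll calculate resveratrol's survival gain over each food's unsupplemented control. A clearly larger gain without Tegosept indicates masking, and losses among healthy flies would suggest the preparation does some harm.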